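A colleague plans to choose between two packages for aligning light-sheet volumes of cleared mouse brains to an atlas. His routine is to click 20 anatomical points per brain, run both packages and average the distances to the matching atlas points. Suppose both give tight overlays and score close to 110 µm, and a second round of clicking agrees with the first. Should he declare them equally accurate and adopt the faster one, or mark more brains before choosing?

Neither course would establish equal accuracy. Any score based on hand-placed points includes placement error, which dominates once registration is good enough. Two packages of different accuracy can then score almost alike. A consistent clicking bias would survive both the second round and the extra brains.

Expert error can be several times algorithm error in sections simulated from a mouse hindbrain atlas. For light-sheet volumes, such a gap is a risk that he should check.

He should distort the atlas with warps from real registrations, alter its contrast and keep the transforms. Without seeing them, he should click his 20 points in this volume, then run both packages on it. He can then tabulate his own distance from the true positions, each package's distance from them, and each package's combined score against his clicks. The packages will probably look better here than they are on cleared tissue.

If his own error approaches 110 µm, the tie probably reflects the limit of his marking, and a fine comparison calls for trying sharper landmarks or fiducials. He should withhold the claim of equivalence until he has run this check.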